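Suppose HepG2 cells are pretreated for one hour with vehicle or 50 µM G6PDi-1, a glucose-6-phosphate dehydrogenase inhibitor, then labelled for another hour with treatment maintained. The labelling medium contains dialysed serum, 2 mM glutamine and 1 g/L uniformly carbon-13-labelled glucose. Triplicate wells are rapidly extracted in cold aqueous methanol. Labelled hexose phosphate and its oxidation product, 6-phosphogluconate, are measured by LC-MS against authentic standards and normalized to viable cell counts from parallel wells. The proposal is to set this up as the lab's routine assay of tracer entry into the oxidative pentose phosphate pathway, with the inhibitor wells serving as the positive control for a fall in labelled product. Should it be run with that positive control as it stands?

I need this control to lower labelled 6-phosphogluconate clearly within two hours. G6PDi-1 is cell-permeable and acts directly on the enzyme, so an hour of pretreatment should suffice. It is reversible, which would matter if it were removed for labelling, but treatment is maintained and extraction is rapid.

Could spare enzyme capacity mask inhibition? As NADPH falls, the remaining G6PD is stimulated, so I would not expect a complete block. However, 50 µM is far above the inhibitor's submicromolar biochemical potency, and no oxidant is being added to drive demand. Rising NADP also favours consumption of 6-phosphogluconate by its dehydrogenase. Reduced supply and continued removal both push the pool down.

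That small pool should turn over quickly, so after an hour its labelled fraction could be high in both arms. This would undermine an enrichment readout, but the plan measures labelled amount per cell, which falls with the pool. It will not give an absolute flux, and the stated purpose does not require one.

Could label arrive another way? The non-oxidative branch can label pentose phosphates without G6PD, but 6-phosphogluconate lies upstream of a decarboxylation that runs forward under these conditions. Any contribution from the separate endoplasmic reticulum pathway would add background without cancelling the cytosolic fall.

A fall might also reflect poor tracer supply or cell loss. Glucose at 1 g/L provides about 5.5 µmol per mL, ample for an hour, and dialysed serum limits unlabelled glucose. Labelled hexose phosphate would reveal impaired uptake or substantial dilution from glycogen, while viable counts cover toxicity. Authentic standards establish peak identity, and the vehicle wells will show directly how much signal is available.

I expect a clear, probably incomplete, fall in labelled 6-phosphogluconate with labelled hexose phosphate largely preserved. I would run the assay with this positive control as it stands.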